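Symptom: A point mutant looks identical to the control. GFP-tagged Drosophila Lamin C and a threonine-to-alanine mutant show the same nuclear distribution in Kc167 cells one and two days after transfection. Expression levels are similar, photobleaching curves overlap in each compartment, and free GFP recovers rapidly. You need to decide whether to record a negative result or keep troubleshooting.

Action: Record the negative result. Matching images and recovery curves are suspect for farnesylated lamins, such as fly Dm0, because the lipid can hold faulty protein at the envelope. Those cases call for retesting mutant and control with farnesylation blocked. Fly Lamin C lacks the CaaX motif needed for that modification, so your existing pair is sufficient. Summarize localization and mobile fractions as usual, and state that the substitution had no detectable effect on either under these conditions, with the cells' own lamins present.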